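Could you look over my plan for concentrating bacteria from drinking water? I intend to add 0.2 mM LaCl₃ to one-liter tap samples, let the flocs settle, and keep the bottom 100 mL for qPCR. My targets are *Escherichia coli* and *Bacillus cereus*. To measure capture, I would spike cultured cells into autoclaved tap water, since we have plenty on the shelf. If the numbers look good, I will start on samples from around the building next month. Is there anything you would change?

A quick validation in that water could approve a protocol that concentrates nothing. Lanthanum alone can capture more than 60% of the cells in autoclaved tap water, yet about 10% or less when the water has not been autoclaved. You keep a tenth of the volume, so 10% is what you would get without flocculating.

Adding bicarbonate first raises capture in such water, possibly by supplying alkalinity that autoclaving also raises. However, lanthanum alone recovers *E. coli* well from some supplies, so find out what yours needs.

1. Collect four one-liter samples per target from the taps you will monitor. Do not autoclave them.
2. Spike each with about 10⁶ CFU of that target.
3. Dissolve 1.68 g of sodium bicarbonate, giving 20 mM, in two bottles. Leave the other two without it.
4. Only then add LaCl₃ to 0.2 mM in all four.
5. Mix for 20 minutes and let the flocs settle for an hour.
6. Draw off and save the upper 900 mL, then homogenize the remaining 100 mL.
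7. Extract DNA from both fractions and run qPCR.
8. Calculate the floc share as 100F / (100F + 900S), where F and S are copies per mL of floc phase and supernatant.

With bicarbonate at this spike level, expect about 80% or more of both your species in the floc phase. Check any new target separately, because *Salmonella* Typhimurium, for example, reaches only a quarter to a half. These figures describe how the cells divide between fractions and do not give absolute recovery. They are less predictable at low counts, and the benefit is not established for naturally occurring bacteria.

Decide for each target. If lanthanum alone exceeds 60%, skip the bicarbonate. If bicarbonate clearly lifts a share near 10%, adopt it. If both are too low for the detection limit you need, use another concentration method.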